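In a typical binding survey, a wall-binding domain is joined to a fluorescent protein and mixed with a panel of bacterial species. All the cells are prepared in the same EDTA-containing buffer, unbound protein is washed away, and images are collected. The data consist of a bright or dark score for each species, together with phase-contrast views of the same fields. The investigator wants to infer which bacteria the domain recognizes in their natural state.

A cell becomes bright only if a ligand is present, the probe can reach it, and the buffer permits binding. Let S be the signal from naturally exposed sites and D the potential signal from hidden ones. After background subtraction, untreated cells give U = S.

EDTA releases lipopolysaccharide, disrupts S-layers and sequesters divalent cations. If a fraction r of surface binding survives and a fraction e of hidden sites is uncovered, treated cells give, schematically, T = rS + eD.

The investigator wants S but has measured T. A zero could mean either that S is zero or that treatment reduced r to zero. Using one buffer does not help, because r can differ among species. Nor can S be assumed zero in a Gram-negative lacking the familiar ligand, since another surface molecule may serve. U must therefore be measured for every species, and until then dark species are unresolved.

1. Halve each washed exponential-phase culture, including expected negatives.
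2. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to one half. Incubate for one hour at 37°C and wash twice.
3. Run the tag alone and a binding-site mutant verified not to label the native host.
4. Score only cells that are intact by phase contrast, because debris can bind probe.
5. Include every strain with positive U in the range, even when T is zero. Two positives fit an anchored ligand, though different ligands could contribute. T greater than U suggests masked or occupied sites. Two zeros mean no detectable binding to that strain.
6. To investigate a low r, pretreat with EDTA, wash and restore cations before staining. Recovery favors a cation requirement, while continued darkness favors ligand loss.

Killing appears nowhere in these equations and needs its own assay. Experimental support is narrow and qualitative, so only the pairs will reveal how much a given panel is affected.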